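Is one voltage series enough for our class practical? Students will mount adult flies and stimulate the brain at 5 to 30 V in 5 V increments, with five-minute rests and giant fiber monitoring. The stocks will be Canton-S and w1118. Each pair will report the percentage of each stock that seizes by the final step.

These percentages come from stimulating each fly repeatedly until it responds, so flies reaching the last step carry a history of testing. That is a concern in lines such as the neuronal AP-2µ knockdown, where few seize after a 5 V start but most do after a 20 V start.

Your stocks are Canton-S and w1118, and in both the two schedules agree on the fraction seizing. Use the single series as planned, and have students divide the number seizing by 30 V by the number tested.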